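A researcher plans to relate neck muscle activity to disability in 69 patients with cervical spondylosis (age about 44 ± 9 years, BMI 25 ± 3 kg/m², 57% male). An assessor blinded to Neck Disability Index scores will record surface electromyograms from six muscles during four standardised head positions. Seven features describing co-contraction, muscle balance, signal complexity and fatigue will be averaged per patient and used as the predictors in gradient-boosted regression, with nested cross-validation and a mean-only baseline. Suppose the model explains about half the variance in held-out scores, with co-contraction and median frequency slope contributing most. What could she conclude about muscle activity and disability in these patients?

If I imagine this conclusion proving wrong despite sound validation, I look first for something that would be present in training and held-out patients alike. Age, sex and body build fit that description. Subcutaneous fat attenuates and smooths the signal, age and sex influence fatigability, and all three can relate to reported disability. Nested cross-validation would not reveal that the model was using them indirectly.

How strong would that route have to be? To account for the whole result, those characteristics would need to explain roughly half the variance in disability, and the seven features would need to recover them almost perfectly. I find that unlikely. Their associations with neck disability are generally modest, the spreads in age and BMI here are moderate, and ratio measures such as co-contraction cancel some of the amplitude differences. They could contribute a little, which she can assess by comparing a demographic model with one that also includes the EMG features, but I would not expect them to erase the association.

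The other way I can see her going wrong is in interpreting direction. Patients in more pain may brace their necks and fatigue sooner, so the muscle pattern could readily be a consequence of their condition. That limits a causal claim while leaving the predictive relationship intact.

I think she could conclude that neck muscle activity carries substantial information about self-reported disability in patients like these, predicting about half the held-out variance, with co-contraction and the fatigue-related frequency slope contributing most in this model. The figure and ranking are approximate with 69 patients. The result supports validation in a new cohort, although it does not show that changing muscle activity would reduce disability.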